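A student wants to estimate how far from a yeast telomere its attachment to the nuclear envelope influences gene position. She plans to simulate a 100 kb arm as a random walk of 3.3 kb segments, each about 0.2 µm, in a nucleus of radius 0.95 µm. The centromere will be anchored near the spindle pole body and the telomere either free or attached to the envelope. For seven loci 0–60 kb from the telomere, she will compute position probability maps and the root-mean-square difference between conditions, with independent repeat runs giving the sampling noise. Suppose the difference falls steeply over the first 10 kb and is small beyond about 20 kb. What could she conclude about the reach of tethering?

The arm contains about 30 segments, giving an unconfined root-mean-square span of 1.1 µm. A locus 10 kb from the telomere is three steps away and can stray about 0.35 µm from it. At 20 kb this becomes 0.5 µm, half the nuclear radius. A distribution concentrated at the envelope should therefore spread substantially over just the interval reported.

One concern is that the 100 kb arm length sets this decay. For that to happen, the centromere anchor would have to dominate loci near the telomere. Yet the 20 kb locus is 24 segments from the centromere, with an unconfined span of about 1 µm, so it has considerable freedom. Moreover, confinement erases memory of radial position over roughly 0.2 times the squared ratio of nuclear radius to step length, or four to five segments. That is about 15 kb, and the estimate does not involve arm length. A longer arm would shift the territories but should leave a similar reach. Arm length would become decisive for arms only a few tens of kilobases long.

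The assumed chromatin properties matter more to the numerical value. Reach in kilobases varies roughly inversely with mean squared extension per kilobase, so a twofold change in that quantity would shift it about twofold. This limits the precision of the estimate without undermining the decay.

She can conclude that, for this chain model, envelope attachment has a local influence on position, strongest within about 10 kb and small beyond about 20 kb. More distant loci are positioned mainly by confinement and the centromere anchor. Her repeat runs will show whether a weak residual difference exceeds sampling noise, and she should report the reach together with the assumed segment length and compaction.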